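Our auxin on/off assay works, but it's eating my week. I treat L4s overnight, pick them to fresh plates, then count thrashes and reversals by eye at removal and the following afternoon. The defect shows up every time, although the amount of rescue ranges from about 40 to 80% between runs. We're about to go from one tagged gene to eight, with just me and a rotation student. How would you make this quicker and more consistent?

I would switch to short videos with automated thrash counting and, after a first look at each gene, keep reversals for those that prove interesting. That removes most of the scoring, while tighter timing and less auxin carryover should narrow the rescue range.

1. Synchronise with a two-hour egg lay and grow at 20°C. Fix the treatment and recovery times, for example 16 and 24 hours. "The following afternoon" may be sampling different points on a steep recovery curve.
2. Find the lowest auxin dose and shortest pulse that give the full defect, since both help recovery. For IAA with standard TIR1, try 0.1, 0.3 and 1 mM. Pour plates in batches, store them cold and dark, and seed them consistently.
3. Replace picking with three washes in M9 containing 0.01% Triton X-100, letting adults settle by gravity. This removes auxin-laden bacteria and most progeny. Wash controls identically.
4. Put about five worms per well in M9, with four to six wells per condition. Wait one minute, then film for 30 seconds at 30 frames per second. Analyse with wrMTrck in ImageJ or with Tierpsy, checking about 20 worms against manual counts first.
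5. Run two staggered batches of four genes, each on three independent days. Include vehicle, washout and continuous auxin for each strain, plus TIR1-only worms and your current gene as a reference. Split the work by task or balance strains between you, so that operator isn't confounded with gene.

Calculate rescue from the same afternoon's groups, as washout minus continuous, divided by vehicle minus continuous. Plot the raw rates too, because this ratio gets noisy when the defect is small. Your old counts may show that this explains some of the spread.

Before scaling up, run your current gene once with recovery at 6, 24 and 48 hours and choose a point near the plateau. That timing may not suit the others, so on each new gene's first run, score both behaviours at removal and 24 and 48 hours later. Protein can stay low for days, and a behaviour that looks normal at removal may decline while the other recovers. If recovery is still poor at 48 hours, check that the protein has returned before calling it irreversible. If tracking proves troublesome, blinded manual scoring of the videos still frees you from counting on schedule.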